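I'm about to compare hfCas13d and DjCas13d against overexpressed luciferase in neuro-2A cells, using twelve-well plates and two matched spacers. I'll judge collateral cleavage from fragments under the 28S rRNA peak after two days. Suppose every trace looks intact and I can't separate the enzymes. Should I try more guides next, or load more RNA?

Either would leave you recognising damage by a single signature. When harm can take another form, searching harder for that signature still misses it. Worms expressing APOE4, for instance, fail to lay eggs without consistently losing the neurons responsible. The axons become kinked, for unknown reasons, and counts of dead cells overlook them.

Your signature is cut rRNA, which may reflect a substrate preference of the CasRx family, hfCas13d included. More guides might eventually get fragments from hfCas13d, and you would then pick DjCas13d. Yet DjCas13d can disturb hundreds of genes in these cells with its rRNA whole, and hfCas13d is the cleaner enzyme.

Because fragments can reverse the ranking, drop them even as a veto. Try a bystander reporter next, which agrees with RNA-seq for overexpressed targets. Express mCherry from the same backbone for both enzymes, with three or four wells per guide, including a non-targeting guide. Image at 48 hours at fixed exposure and subtract background. At similar luciferase knockdown, choose the enzyme whose fluorescence stays closest to its own non-targeting control.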